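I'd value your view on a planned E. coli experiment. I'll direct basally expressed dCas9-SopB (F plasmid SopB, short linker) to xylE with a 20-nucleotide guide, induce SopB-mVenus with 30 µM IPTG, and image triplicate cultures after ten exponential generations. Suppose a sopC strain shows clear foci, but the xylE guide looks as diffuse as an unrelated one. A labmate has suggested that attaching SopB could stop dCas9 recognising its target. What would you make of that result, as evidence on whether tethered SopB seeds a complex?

For the labmate's explanation to hold, the fusion would have to leave xylE unoccupied most of the time. Recognition depends on the guide and the PAM-binding surface, and dCas9 generally tolerates terminal fusions as large as SopB, roughly 35 kDa. Even ten molecules per cell give roughly 10 nM, and a matched complex dissociates very slowly, so a modest loss of affinity would matter little. Complete failure is possible but unlikely.

Basal expression raises a question of speed, because replication clears the site once per cycle. If one dCas9 takes roughly several hours to find a target, 20 to 100 copies take a few minutes to about twenty. Against a generation of roughly 40 to 60 minutes, that leaves many loci occupied at any moment. Slow searching could reduce the fraction of cells with foci, but should not eliminate them, and ten generations is ample for expression to settle.

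The positive control is also a stronger seed, since sopC has about a dozen repeats, whereas one guide tethers about one dimer. If a sopC focus holds a few hundred dimers, strict proportionality would leave a few tens, against perhaps several tens of free dimers in the same image area. That would be faint, and heavy SopB-mVenus expression could hide it. However, most SopB in a complex is recruited beyond the binding sites, and a single repeat can support partition. A tether working like a real site should therefore probably give some visible difference from the unrelated guide.

The likeliest reading is that dCas9 binds but tethered SopB does not seed a substantial complex, consistent with SopB needing activation at its own centromere. This applies to the geometry tested and does not exclude very small assemblies. Guide-dependent repression of induced xylE, or ChIP-qPCR, would answer the labmate directly, while a single-repeat sopC strain would establish the detection limit.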